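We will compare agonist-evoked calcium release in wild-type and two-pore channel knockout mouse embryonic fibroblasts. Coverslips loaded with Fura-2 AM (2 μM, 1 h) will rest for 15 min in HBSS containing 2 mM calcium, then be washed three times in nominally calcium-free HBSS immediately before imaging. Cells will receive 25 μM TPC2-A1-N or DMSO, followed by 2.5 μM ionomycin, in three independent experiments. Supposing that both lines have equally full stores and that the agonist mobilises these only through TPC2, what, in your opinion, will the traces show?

With extracellular calcium removed, a rise in the Fura-2 ratio should mainly report release from internal stores. TPC2-A1-N is membrane-permeant and favours the calcium-conducting state of TPC2. Lysosomes hold a relatively small pool, but their release can be amplified by the endoplasmic reticulum, so a detectable whole-cell signal is reasonable at 25 μM.

One risk is that nominally calcium-free HBSS still contains micromolar calcium, allowing some entry, while also letting stores run down. Entry would have to rival store release to alter the comparison, which is unlikely with external calcium reduced roughly a hundredfold or more. Washing immediately before imaging likewise leaves little time for depletion, provided additions follow the same schedule in both lines.

A second risk is optical, since an aromatic compound could absorb or fluoresce under ultraviolet excitation, which DMSO would not control for. To obscure the result, this would have to shift the ratio about as much as the calcium response does, and nothing given suggests that. It would also appear in both genotypes, probably as a step on addition. The separate 340 and 380 nm signals offer a check, because a true calcium rise moves them in opposite directions.

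Under the stated assumptions, wild-type cells should show a modest, relatively slow rise after TPC2-A1-N, which levels off or declines as calcium is cleared. Knockout cells should stay near baseline, as should both lines given DMSO. Ionomycin should then produce a large, rapid transient in all groups, similar in the two DMSO controls and the agonist-treated knockout. In agonist-treated wild-type cells it may be smaller, to the extent that endoplasmic reticulum calcium has already been released and extruded. Because ionomycin mobilises acidic stores poorly, that final peak confirms responsive cells and filled non-acidic stores without measuring lysosomal content.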